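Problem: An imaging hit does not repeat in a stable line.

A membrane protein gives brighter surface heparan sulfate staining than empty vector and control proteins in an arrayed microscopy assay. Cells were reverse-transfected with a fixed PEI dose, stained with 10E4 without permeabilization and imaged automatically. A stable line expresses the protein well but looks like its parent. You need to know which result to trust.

Likely cause: PEI promotes internalization of heparan sulfate proteoglycans. A protein that limits this loss stands out against depleted controls, even with uniform dosing. An established stable line has no recent loss to prevent. Such protection has little documentation, so test it directly.

Remedy: Plate the hit, empty vector and a control protein with both Lipofectamine and PEI. Add reagent-free wells, then stain and image everything together without trypsinizing. First confirm that lipid-treated vector wells match the reagent-free wells. If they differ, try electroporation. Check for comparable surface expression using a probe that does not bind heparan sulfate.

For each reagent, take R as the hit's background-subtracted median cell intensity divided by the vector's. Estimate log R(PEI) − log R(lipid) and its confidence interval, counting independent transfections as replicates.

Interpretation: If brightening occurs only with PEI and approaches the reagent-free level, trust the stable line for resting levels and record the hit as PEI-dependent. If both reagents lift staining above that level, a true increase is supported, and the stable line needs another look.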